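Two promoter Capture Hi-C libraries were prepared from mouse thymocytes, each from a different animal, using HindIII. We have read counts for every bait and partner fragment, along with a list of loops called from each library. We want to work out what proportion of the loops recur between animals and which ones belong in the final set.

The usual approach joins the lists on bait and partner fragment, which wrongly assumes that a loop always peaks in the same place.

Suppose neighboring fragments under one peak each have an expected count near m. Sampling noise is at least about √m. When counts are low, this exceeds the true differences between neighbors, so chance decides the summit. Callers handle that noise differently, with exact agreement below 10% for ChiCMaxima and near 50% for GOTHiC, whose loops are not necessarily better.

Recurrence must therefore be judged by distance. For a call at x, calculate d = min |x − y| over the other animal's calls y for that bait. Plot d, choose a tolerance T starting from 20 kb, and retain calls with d ≤ T. Report the fractions of each animal's calls with d = 0 and d ≤ T. Agreement rises, but the matched regions cannot single out enhancers.

Labs have had mixed results, so overlay normalized, smoothed profiles to confirm that your displaced calls share peaks.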